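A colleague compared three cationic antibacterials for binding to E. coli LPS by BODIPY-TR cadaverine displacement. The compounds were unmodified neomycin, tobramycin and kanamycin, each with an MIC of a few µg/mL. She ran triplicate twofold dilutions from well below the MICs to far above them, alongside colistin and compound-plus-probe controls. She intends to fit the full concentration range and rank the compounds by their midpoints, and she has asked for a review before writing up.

Her broad range is appropriate, and she should analyse it as planned.

High doses become misleading in this assay when the compounds behave like surfactants, as long-tailed monoamines do. Their fluorescence can turn downward from about twice the MIC, probably because they form mixed micelles with LPS in which the released probe quenches itself. Her compounds, however, are unmodified aminoglycosides. These very water-soluble polycations have no lipid tail with which to form such micelles. There is no reason to stop at the MIC, and doing so could discard the part of the curve that the fit needs most.

The usual procedure applies.

1. Confirm that all wells shared the same LPS preparation, probe concentration, buffer and incubation time. Salt and pH matter because the binding is largely electrostatic.
2. Inspect the compound-plus-probe controls for any direct effect on the dye.
3. Convert the readings to 100 × (F − F0)/(Fref − F0). F is the test well, F0 is LPS with probe alone, and Fref is LPS and probe with excess colistin, such as 60 µg/mL.
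4. Express the doses in molar units, allowing for each antibiotic's salt form and stated content.
5. Fit a sigmoidal curve against log concentration using the whole series, and examine the residuals as for any fit. If a curve has not levelled off, extend the series or state that its midpoint is poorly defined.
6. Rank the compounds by midpoint, and give confidence intervals and plateau heights alongside.

She should describe the midpoints as apparent displacement potencies under her conditions, since they depend on the amounts of LPS and probe. They need not follow the MICs, which also reflect uptake and action at the ribosome. The design needs no change, and her high concentrations belong in the analysis.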